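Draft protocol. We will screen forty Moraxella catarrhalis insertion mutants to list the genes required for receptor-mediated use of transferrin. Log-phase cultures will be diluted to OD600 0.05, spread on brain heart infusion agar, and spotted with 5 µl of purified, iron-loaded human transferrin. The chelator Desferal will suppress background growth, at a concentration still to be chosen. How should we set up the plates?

Comments. Each mutant loses one component but is scored on an end result. Wherever a second process can deliver that result, real defects go unseen. Fruit fly neurons that have nearly stopped firing can still show normal calcium signals in their axons, probably because slower voltage changes admit calcium instead.

Here, transferrin probably sheds iron that other transporters collect, so required genes could drop off your list. Don't settle for the least Desferal that clears the lawn. At 20 µg/ml the background is clean, but cells without the essential receptor TbpA grow like wild type.

1. Test wild type and a TbpA deletion across 10–50 µg/ml.
2. Accept only levels where the deletion fails and wild type grows strongly, probably 30–50.
3. Screen at both ends, with both controls in every run.
4. Treat mutants that fail only at the upper end as possibly accessory, since losing the transporter CopB does this despite intact receptor genes.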